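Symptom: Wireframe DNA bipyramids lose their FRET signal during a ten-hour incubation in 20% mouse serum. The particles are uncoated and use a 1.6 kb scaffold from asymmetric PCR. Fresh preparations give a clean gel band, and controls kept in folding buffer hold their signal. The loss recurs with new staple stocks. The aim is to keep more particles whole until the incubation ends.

Likely cause: Serum nucleases are cutting the DNA.

Remedy: Resynthesize the scaffold with limited phosphorothioate substitution. For every base, combine 160 µM ordinary dNTP with 40 µM α-thio-dNTP, then purify and fold as before. Expect around half the particles to remain at ten hours, compared with around a quarter without protection.

Caution: Stay near 15–20% α-thio-dNTPs. A strong PCR band does not justify more, because assembly gives out before synthesis. Unfolded scaffold appears by 35%, and at 50% the particles are misfolded and vulnerable. If you have overshot, remake the scaffold with less, as increasing staples from fivefold to twentyfold is unlikely to help.

Verification: Image the new batch beside unmodified particles, since a gel alone is insufficient. Measure donor intensity in serum with acceptor (I_DA) and without it (I_D), giving E = 1 − I_DA/I_D. Add DNase last to obtain the baseline. The surviving fraction is approximately (E − E_digested)/(E_initial − E_digested), and reflects only the region near the dyes.

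The optimum is loosely established. For an untested design, screen 0, 10, 15, 20 and 35% in a single serum lot.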